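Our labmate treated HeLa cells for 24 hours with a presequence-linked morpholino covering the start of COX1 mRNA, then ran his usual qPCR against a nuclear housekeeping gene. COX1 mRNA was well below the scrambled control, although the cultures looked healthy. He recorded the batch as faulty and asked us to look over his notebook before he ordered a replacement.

Label newly made mitochondrial proteins under emetine before rejecting this batch. A working COX1 blocker can sharply and quickly reduce its mRNA in human cells without cleaving it, though not in isolated mitochondria. Check that the fall also holds against untargeted mitochondrial transcripts, and add a morpholino binding about 200 nucleotides in, which should spare synthesis and RNA.

Reduced translation may explain the loss, but ribosome inhibitors give falls, rises or no change, depending on the lab, for unknown reasons. Verify the response in these cells, separately for every target.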